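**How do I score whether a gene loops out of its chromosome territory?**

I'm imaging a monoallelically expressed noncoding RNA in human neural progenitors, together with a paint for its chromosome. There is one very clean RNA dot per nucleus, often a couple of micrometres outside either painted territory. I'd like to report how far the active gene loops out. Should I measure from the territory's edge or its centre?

**Best answer**

Either measurement could report a chromatin loop that doesn't exist. The gene may be inside its territory while its RNA accumulates outside, and a whole-chromosome paint won't tell you which is happening.

Add a probe for the locus itself. First detect the RNA in undenatured, 3D-preserved cells using a biotinylated probe and tyramide. Then repermeabilize, denature and hybridize the DNA probe in a separate colour. Run an RNase control and preferably a transcript that stays at its gene.

Where both alleles are visible, find the distance between the dot's centre and the closest allele's centre, √(Δx² + Δy² + Δz²). Plot these distances and count the fraction within a resolution-based cutoff, say 1 µm, checked against your control transcript.

Consistent overlap lets you identify the active allele and measure from its DNA signal to the territory edge. Frequent separation means this RNA cannot tell you which allele is active.

Being noncoding doesn't settle the matter, as some such RNAs stay at their genes and evidence of displacement is sparse. Until you check, claim only that the RNA lies outside the territory.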